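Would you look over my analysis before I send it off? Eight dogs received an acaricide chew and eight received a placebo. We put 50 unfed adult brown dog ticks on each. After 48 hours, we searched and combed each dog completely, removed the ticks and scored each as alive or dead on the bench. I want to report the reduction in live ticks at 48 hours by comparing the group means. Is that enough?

A hurried answer that marked your estimate down for unseen feeders would understate the chew's effect. That concern arises when completed meals are inferred from successive counts of attached larvae. Tiny feeders get missed, dead ones stay attached and newcomers hide departures, so replete larvae must be collected instead.

You removed readily visible adults and checked each for life, days before females would normally finish feeding. Your counts directly measure the outcome you intend to report, so use the standard analysis.

1. Tabulate live ticks for each dog, including zeros.
2. Confirm that the placebo dogs retained enough live ticks to meet your protocol's criterion for adequate infestation.
3. Calculate 100 × (C − T) / C, with C and T as the arithmetic mean live counts on placebo and treated dogs.
4. Give a confidence interval using dogs as replicates, and show individual counts so that any poorly protected dog is apparent.

Describe the result as efficacy against live adult ticks 48 hours after infestation.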